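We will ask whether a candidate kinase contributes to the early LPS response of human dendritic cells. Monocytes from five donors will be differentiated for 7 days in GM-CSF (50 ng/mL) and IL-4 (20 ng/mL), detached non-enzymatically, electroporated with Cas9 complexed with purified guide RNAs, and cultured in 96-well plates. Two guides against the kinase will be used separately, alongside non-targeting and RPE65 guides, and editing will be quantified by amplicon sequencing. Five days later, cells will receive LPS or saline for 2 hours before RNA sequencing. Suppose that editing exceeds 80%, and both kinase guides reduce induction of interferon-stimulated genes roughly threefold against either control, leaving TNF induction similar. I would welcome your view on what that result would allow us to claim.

Electroporation, guide RNA and DNA cutting could each disturb interferon signalling. However, both controls share the delivery, RPE65 controls for cutting, and five days separate editing from stimulation, so these are poor explanations for the difference. Agreement between two independent guides makes an off-target effect unlikely, and editing above 80% is ample for a bulk readout. Preserved TNF induction argues against sick cells or a general failure to sense LPS.

Provided the effect is consistent across donors, you can claim that the kinase is needed for full early induction of interferon-stimulated genes by LPS in human monocyte-derived dendritic cells, while being largely dispensable for TNF transcript induction at two hours.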